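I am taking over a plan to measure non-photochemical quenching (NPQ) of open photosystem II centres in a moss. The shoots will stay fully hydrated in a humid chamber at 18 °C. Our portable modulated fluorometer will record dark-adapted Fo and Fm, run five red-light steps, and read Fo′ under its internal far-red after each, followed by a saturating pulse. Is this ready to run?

Drying is the usual trouble with moss, but the chamber takes care of that. What bothers me is that the reference and the measurement are made with different parts of the machine switched on. Components in one housing need not be independent, and when the quantity sought is a small gap between two signals, a slight interaction can swallow much of it.

My gap is Fo minus Fo′, and only Fo′ is read with far-red running. In some fluorometers, the built-in far-red raises the intensity of the measuring light. If ours does this, Fo′ will read high, and I could report that the moss has little protection while its centres are open when it really has plenty. I don't know that our unit is affected, so the plan needs a test before it is ready.

I will put an inert fluorescent standard in the holder and find g, the signal with far-red on divided by that with it off, at our working settings. Moss won't serve, because far-red changes its centre closure. A non-fluorescent blank will reveal any additive offset. If g differs from one, I will divide every far-red reading by it before subtracting the photosystem I signal.

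I will also save F′ just before each pulse and Fm′ during it. For each shoot, with centres reopened, I will regress Fm/F′ − 1 on Fm/Fm′ − 1. That slope should agree with my directly calculated ratio of open to closed NPQ.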